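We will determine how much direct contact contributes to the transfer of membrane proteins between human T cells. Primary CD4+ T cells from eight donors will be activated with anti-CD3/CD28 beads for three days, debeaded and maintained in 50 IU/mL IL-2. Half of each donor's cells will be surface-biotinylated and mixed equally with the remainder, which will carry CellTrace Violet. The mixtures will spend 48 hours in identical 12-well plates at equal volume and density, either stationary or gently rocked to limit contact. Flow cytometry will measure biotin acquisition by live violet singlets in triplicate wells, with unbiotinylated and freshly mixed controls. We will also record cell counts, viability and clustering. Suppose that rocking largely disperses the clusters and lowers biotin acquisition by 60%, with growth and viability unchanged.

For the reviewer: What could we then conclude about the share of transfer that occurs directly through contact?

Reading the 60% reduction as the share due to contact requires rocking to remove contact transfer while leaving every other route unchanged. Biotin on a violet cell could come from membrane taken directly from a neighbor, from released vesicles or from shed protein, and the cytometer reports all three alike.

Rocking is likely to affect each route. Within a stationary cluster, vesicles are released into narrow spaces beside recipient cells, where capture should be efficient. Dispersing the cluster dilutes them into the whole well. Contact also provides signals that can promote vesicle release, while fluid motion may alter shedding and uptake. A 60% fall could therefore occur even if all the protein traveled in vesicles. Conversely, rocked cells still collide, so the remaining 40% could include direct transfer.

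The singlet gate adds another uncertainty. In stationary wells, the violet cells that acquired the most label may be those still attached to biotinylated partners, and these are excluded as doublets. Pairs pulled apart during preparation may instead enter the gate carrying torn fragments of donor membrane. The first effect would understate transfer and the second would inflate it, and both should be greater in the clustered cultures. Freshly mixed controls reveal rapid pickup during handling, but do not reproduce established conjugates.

Beyond these limits on identifying the route, are the cells themselves still equally activated after 48 hours? Clustered T cells signal through ICAM-1 and LFA-1 and supply each other with IL-2 at close range. With the beads gone, dispersal could let activation fade, and IL-2 in the medium may not compensate. Less activated cells might release and capture less protein by every route while growing and surviving normally. Results on agitation and activation are mixed between labs, so this is a risk to check in these cultures.

I would ask the applicants to stain for CD25 and ICAM-1 at the split and at 48 hours, comparing rocked and stationary wells within each donor. They should record intensity, because cells can dim while remaining positive. If the markers fall, the result should be reported as a combined effect of agitation, contact and activation state. Stable markers would ease this concern, although the vesicle and gating caveats would remain.

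For now, they could conclude that rocking lowers measured acquisition by 60%, but could not assign that share to direct contact.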